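A fit cannot revise what it is told to assume, so it distorts what it is asked to estimate.

In fluorescence-guided surgery, stray lamp light can tilt a spectrum's background upward. Software that insists on a downward tilt diverts this light into the residuals and the tumour-marker estimate, probably making faint signals look fainter still.

In memory research, recalled dots drift toward certain parts of a picture. A model with a preset number of attracting points squeezes extended or adjacent regions into those points, and so can misplace them. Both analyses dictate a form without testing it.

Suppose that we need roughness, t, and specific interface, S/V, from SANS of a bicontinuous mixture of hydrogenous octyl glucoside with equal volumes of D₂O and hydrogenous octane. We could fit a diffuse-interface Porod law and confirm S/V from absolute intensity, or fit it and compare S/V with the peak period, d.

The dictated form here is a single softened step. Sugar headgroups probably scatter beyond its allowance, like the stray light, making t too small and S/V too large. Absolute intensity would give false reassurance, because both area estimates share the fitted amplitude.

Choose the peak comparison. At equal volumes, 2d(S/V) should be about 6–7, so a 200 Å period implies 0.015–0.0175 Å⁻¹, and more suggests inflation. Also constrain the background and inspect q⁴exp(q²t²)I. Quote t and S/V as apparent if it flattens beyond the peak, and withhold them if a rise or shoulder persists.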